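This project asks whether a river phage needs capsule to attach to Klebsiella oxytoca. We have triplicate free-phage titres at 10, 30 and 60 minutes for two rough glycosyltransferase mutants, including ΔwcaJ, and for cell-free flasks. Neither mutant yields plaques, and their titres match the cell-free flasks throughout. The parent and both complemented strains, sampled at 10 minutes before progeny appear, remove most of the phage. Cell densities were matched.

The analysis will use the standard comparison of parent, deletion and complemented strains.

Leftover polysaccharide complicates this comparison when a rough mutant continues to bind phage, sometimes slowly, and that binding is credited to another receptor. Evidence on how often this happens is mixed, so each dataset should be checked at its late time point. Here both mutants remain at background for the full hour. There is no remaining binding to assign, and polysaccharide extraction is unnecessary for this question.

For every replicate, we will calculate percent adsorbed as 100 × (1 − free titre / cell-free titre at the same time). Small negative values will be retained as counting variation. We will plot individual replicates, report means with confidence intervals, and compare all strains at 10 minutes. The later mutant samples will be shown alongside, and plaque results will be tabulated separately.

Loss of adsorption in both deletions, with restoration on complementation, will be reported as evidence that attachment requires capsule under these conditions.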